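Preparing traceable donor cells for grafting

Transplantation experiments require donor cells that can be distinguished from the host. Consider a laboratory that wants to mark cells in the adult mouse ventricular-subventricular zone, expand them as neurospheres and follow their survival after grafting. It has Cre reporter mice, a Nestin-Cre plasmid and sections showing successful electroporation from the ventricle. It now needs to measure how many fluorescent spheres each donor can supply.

The label must reach the cells that will expand. Electroporation from the adult ventricle mainly marks the ependymal layer, whose labeled cells yield only short-lived clusters of 5-10 cells. Total sphere yield remains normal, but virtually none of the graft material carries the label, even when harvest is delayed by two months.

Suitable donors are GFAP-CreERT2 reporter mice treated with tamoxifen, although deeper astrocytes will also be marked. If the cells' identity in the donor brain is unimportant, established reporter spheres can instead be transfected directly with Cre.

Begin with about three donors per candidate method, using tamoxifen induction as the positive control. Because evidence on electroporation is limited, a laboratory may include its own protocol, verifying delivery in sections from parallel animals. Define sphere size in advance, exclude small clusters and confirm self-renewal by passaging. With p as the labeled fraction of full-sized spheres, the number of donors equals the labeled spheres required divided by (p × spheres per donor). A method yielding none should be replaced.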